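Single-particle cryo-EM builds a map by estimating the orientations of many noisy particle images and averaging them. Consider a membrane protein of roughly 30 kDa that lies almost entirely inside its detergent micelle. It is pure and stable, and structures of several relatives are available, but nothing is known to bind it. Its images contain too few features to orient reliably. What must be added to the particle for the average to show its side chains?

Most people would first fuse in BRIL and bind its Fab. Alignment then follows that marker, so any junction bending displaces the target.

At distance L from the hinge, an angular spread θ in radians gives a displacement σ ≈ Lθ. For Gaussian motion, amplitude at resolution d along that direction is multiplied by exp(−2π²σ²/d²). With L = 50 Å and θ = 0.035, or two degrees, about half survives at 10 Å but under one percent at 3.5 Å. Extra marker mass does not restore this, so we must reduce θ.

A nanobody gripping a short, supported loop can do so. Find a same-fold relative with such a nanobody, and check that your equivalent loop is similar in length and dispensable. Transplant the whole epitope and its supporting residues, in register and without linkers. Then add mass by adapting the nanobody framework to bind NabFab, a universal anti-nanobody Fab, and including the elbow-stiffening anti-Fab nanobody.

Experimental support comes from one target, so verify activity, coelution and detail in your target's helices.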